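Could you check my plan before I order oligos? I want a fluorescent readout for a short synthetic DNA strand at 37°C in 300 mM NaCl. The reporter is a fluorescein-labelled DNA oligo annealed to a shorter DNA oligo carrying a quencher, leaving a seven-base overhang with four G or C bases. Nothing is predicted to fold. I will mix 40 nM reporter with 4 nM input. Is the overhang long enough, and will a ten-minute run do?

Keep your design. Extra length and time are needed when the input must displace DNA from a PNA strand. That rate keeps climbing through ten toehold bases and only approaches 10⁵ M⁻¹s⁻¹. Both of your reporter strands are DNA, so the usual plateau near six bases and 10⁶ M⁻¹s⁻¹ is a reasonable guide.

With reporter concentration R in excess, the time to 90% signal is 2.3/(kR), or about one minute at 40 nM. Start recording immediately, read every few seconds, and confirm that the trace levels off. Ten minutes leaves a comfortable margin.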